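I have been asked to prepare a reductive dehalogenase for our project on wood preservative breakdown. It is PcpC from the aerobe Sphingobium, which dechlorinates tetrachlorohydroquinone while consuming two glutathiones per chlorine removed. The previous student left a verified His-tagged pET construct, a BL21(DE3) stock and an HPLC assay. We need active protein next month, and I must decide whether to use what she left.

Glutathione is the detail that matters. PcpC belongs to the glutathione transferase superfamily and uses thiol chemistry, with no cobalamin or iron-sulfur clusters.

Had this been a cobalamin-dependent dehalogenase from an anaerobe, I would worry about getting abundant but poorly loaded protein. I would then start with trc in DH5α and add a high-copy B12 uptake plasmid. Here nothing has to be imported and inserted, and I supply glutathione in the assay, so I see no reason to reclone.

I will use her construct in BL21(DE3), grow it in LB to an OD600 near 0.6, and induce with 0.5 mM IPTG overnight at 20 °C. After checking solubility on a gel, I will purify it on nickel resin and store it with DTT, because its catalytic cysteine oxidizes readily. Then I will measure initial rates by HPLC with fresh glutathione, alongside an enzyme-free blank, and divide the corrected rate by protein mass. If it is active, I will scale up.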